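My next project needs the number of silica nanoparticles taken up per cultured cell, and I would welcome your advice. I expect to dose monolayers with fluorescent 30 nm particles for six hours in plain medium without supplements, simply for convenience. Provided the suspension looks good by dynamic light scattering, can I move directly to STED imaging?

Look at exposed cells first. Silica that looks dispersed without serum still forms micrometre-sized clumps on A549 cells, which saturate the STED detector and cannot be counted. Including 10% fetal bovine serum gives discrete spots, plausibly through adsorbed proteins stabilising the particles. For your cells, and each new system, compare exposures with and without serum at your planned dose and time, using matched low-power confocal settings. Keep the dose modest. Once the serum sample shows separate, unsaturated spots, count it and report objects per cell for that medium alone.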